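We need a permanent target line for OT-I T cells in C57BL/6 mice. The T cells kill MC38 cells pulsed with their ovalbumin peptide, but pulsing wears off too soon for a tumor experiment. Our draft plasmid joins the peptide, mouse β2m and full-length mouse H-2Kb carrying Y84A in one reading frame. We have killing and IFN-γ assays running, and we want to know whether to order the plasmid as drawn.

The design follows from what must happen before a T cell responds.

First, the peptide must occupy the groove. Tethering it to β2m and the heavy chain, as a single-chain trimer, supplies it continuously.

Second, the tether must leave the groove. Tyrosine 84 helps close that end, so Y84A is commonly used to make room.

Third, the assembled parts must form a surface that the TCR recognizes. This can go wrong when the heavy chain is a chimera of HLA-A2 α1 and α2 with H-2Kb α3. With mouse β2m and either Y84A or a disulfide trap, that chimera can be entirely nonstimulatory. There one starts with human β2m, native Y84 and H74L, although the decisive change is unknown.

Here the heavy chain is H-2Kb throughout, and mouse β2m is its natural partner. The concern does not arise, so order the conventional design and proceed as usual.

1. Confirm that the plasmid encodes a leader, the peptide, a 15-residue glycine-serine linker, mature mouse β2m, a 20-residue glycine-serine linker and membrane-anchored H-2Kb Y84A, in that order.
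2. Make a matching construct with an irrelevant Kb-binding peptide.
3. Introduce each into MC38. Stain with an antibody specific for the ovalbumin peptide bound to Kb, because these cells already express Kb and mouse β2m.
4. Measure killing and IFN-γ against both lines, using pulsed parental cells as the positive control. Accept the construct if the response depends on the ovalbumin peptide.
5. Compare engineered and parental tumor growth before transferring T cells, since the host may respond to the added epitope.

The resulting line tests recognition of a displayed peptide. It cannot tell you how well MC38 processes ovalbumin protein.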